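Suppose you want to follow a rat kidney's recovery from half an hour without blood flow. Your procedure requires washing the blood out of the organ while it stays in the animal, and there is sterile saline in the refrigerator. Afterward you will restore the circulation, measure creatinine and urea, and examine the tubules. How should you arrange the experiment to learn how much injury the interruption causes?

Flush with histidine-tryptophan-ketoglutarate preservation solution, or HTK, at 4 °C, and keep a control that gets the same vessel surgery without a flush.

Cold saline sounds protective, but at 30 minutes it leaves the kidney more injured than warm clamping does. Clamped kidneys are recovering by about day 3, while saline-flushed ones show raised creatinine and urea and more necrosis through about day 5. Cutting and repairing the vessels may account for some of that. Yet with the surgery held constant, urea still rises less over the first three days after HTK. We know this pattern in young male F344 rats with the other kidney removed. Results differ between labs, so check it in yours, particularly if your animals are different.

First, set up sham, clamp-only, incision-and-repair and HTK groups. If your argument depends on a flushed kidney being protected, add 4 °C saline to the same experiment. Give every ischemic group the same ischemia time and every flushed group the same pressure.

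Second, use a pilot to estimate the day 1 difference, d, and the standard deviation, s. For 80% power at a two-sided α of 0.05, you need about 16(s/d)² + 1 rats per group, plus losses. If d equals s, that is 17 before losses.

Third, measure creatinine and urea at baseline and on days 1, 3 and 5. Have necrosis scored blind on days 3 and 5.

Fourth, confirm that shams stay normal and clamp-only rats are recovering by day 3. If saline, HTK and repair alone all do worse than clamping, examine your surgery.

Don't assume that warming the saline makes it safe, or that HTK beats leaving the kidney unflushed. Saline earns a place only by matching both HTK and repair alone with narrow confidence intervals. Until it does, flush with cold HTK.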